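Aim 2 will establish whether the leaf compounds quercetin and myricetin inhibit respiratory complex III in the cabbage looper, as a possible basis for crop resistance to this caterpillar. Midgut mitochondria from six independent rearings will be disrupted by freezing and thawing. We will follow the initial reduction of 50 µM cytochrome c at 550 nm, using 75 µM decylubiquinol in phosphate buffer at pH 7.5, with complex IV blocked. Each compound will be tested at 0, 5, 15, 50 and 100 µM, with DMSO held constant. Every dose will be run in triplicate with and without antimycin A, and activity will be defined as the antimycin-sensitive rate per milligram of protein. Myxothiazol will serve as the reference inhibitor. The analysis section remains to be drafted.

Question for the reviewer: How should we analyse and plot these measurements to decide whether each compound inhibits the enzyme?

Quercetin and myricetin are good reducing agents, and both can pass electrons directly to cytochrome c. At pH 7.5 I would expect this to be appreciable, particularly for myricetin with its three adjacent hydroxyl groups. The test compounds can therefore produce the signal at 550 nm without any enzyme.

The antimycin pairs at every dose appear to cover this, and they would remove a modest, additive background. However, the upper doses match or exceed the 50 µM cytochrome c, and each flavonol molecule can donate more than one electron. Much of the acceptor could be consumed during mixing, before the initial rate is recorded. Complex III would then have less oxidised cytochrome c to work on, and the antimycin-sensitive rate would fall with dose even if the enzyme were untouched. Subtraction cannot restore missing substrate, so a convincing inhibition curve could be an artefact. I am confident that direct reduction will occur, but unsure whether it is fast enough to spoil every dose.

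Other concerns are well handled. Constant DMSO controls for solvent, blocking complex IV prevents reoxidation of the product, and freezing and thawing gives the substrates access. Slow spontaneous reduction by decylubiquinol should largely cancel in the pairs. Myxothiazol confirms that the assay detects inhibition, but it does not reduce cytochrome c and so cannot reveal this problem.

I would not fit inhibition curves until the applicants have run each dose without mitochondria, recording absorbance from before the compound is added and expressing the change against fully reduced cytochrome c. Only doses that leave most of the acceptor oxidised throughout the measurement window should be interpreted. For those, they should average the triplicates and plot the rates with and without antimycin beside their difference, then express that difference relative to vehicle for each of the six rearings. If that difference declines, which of the two rates has moved? It can shrink because the total falls or because the rate with antimycin rises. A flavonol that carries electrons from the quinol to cytochrome c might contribute more when the enzyme is blocked, even with plenty of acceptor left, and the blank would then remove too much. A total steady at 100 with a background rising from 10 to 40 would look like a loss of one third.

The applicants should therefore estimate the change from vehicle in each rate separately, in absolute units, with confidence intervals across the six rearings. A falling total over a stable background supports inhibition. A rising background under a steady total suggests redox interference and does not establish inhibition, while movement in both may reflect a mixture. Because a side reaction could also conceal a real effect, any compound that raises the background needs an independent readout, such as oxygen consumption, before Aim 2 draws a conclusion about the enzyme.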